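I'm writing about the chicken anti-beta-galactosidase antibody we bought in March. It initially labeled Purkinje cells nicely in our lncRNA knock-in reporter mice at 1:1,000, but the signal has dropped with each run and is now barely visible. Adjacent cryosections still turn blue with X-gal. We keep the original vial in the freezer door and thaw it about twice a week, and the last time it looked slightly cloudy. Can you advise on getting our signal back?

The antibody has most likely aggregated through repeated freezing and thawing, and you will probably need a fresh vial. That fits both the steady decline and the cloudiness, while the X-gal result shows that the reporter is still expressed. Microbial contamination can also cloud a vial, and it calls for replacement too. A deteriorating secondary antibody is a less likely cause.

I would proceed as follows:

1. Spin the old vial at 10,000 to 15,000 g for 10 minutes at 4°C and move the clear supernatant to a clean tube in the refrigerator. This removes aggregates but won't restore lost activity. Discard it if the cloudiness returns.
2. Test the supernatant at 1:250, 1:500 and 1:1,000 overnight at 4°C, including a wild-type section. A stronger concentration may tide you over, though I wouldn't use it for intensity comparisons.
3. In the same run, check your anti-chicken secondary with another chicken primary that you know works. Good staining puts the fault with the beta-galactosidase antibody, while weak staining means you should replace the secondary as well.
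4. Store the new vial according to its datasheet. Many chicken IgY preparations keep best at 4°C with 0.02% sodium azide. If freezing is recommended, make single-use aliquots of about 10 µl and keep them at the back of a manual-defrost freezer, since the door warms with every opening.
5. Titrate the replacement at 1:500, 1:1,000 and 1:2,000, because lots can differ, and make working dilutions on the day.

If fresh antibody is also weak, try newly cut sections and check whether fixation times have lengthened since March. Tyramide amplification can help with a low-level reporter. In the meantime, X-gal followed by calbindin immunostaining with DAB will let you keep identifying the positive Purkinje cells.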